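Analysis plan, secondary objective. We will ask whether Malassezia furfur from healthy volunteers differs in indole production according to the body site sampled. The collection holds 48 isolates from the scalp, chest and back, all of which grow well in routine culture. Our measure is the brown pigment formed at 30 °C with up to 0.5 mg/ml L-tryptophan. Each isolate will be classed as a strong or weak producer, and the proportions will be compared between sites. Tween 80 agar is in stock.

The customary assay uses Tween 80 agar alone, but at these doses it can leave capable producers pale, which would inflate our weak class. Pigmentation depends on the strain and on carbon and inorganic sulfur supply as well as nitrogen. We will therefore score isolates on peptone-free mDixon against their own tryptophan-free controls. Every pale isolate will be retested for about ten days on a glucose, salts and lipid medium containing sulfate. Those that brown there will be classed as medium-dependent. Because the misclassification rate is unknown, we will report how many change class.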